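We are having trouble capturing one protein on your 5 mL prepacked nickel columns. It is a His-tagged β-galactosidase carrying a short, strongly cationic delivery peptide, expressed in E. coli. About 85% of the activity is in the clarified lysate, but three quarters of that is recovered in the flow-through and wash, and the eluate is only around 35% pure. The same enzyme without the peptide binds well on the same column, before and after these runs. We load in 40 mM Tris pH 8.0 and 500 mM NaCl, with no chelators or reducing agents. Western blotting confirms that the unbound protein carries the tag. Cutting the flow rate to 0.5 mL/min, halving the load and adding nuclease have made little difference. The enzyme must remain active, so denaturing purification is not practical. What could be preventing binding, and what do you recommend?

The peptide probably shields the tag, directly or through soluble aggregates or complexes with host molecules. Your control clears the column itself.

Try sarkosyl, a mild anionic detergent that can improve capture while leaving β-galactosidase active, though the mechanism is uncertain. Add it to 0.2% before clarifying and mix gently for 15 to 18 hours at room temperature. Centrifuge, filter, load and wash as usual, elute with a gradient to 500 mM imidazole in buffer containing 0.2% sarkosyl, then dialyse it out. Compare capture, specific activity and peptide clipping with an untreated portion.

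If that fails:

- Run the untreated flow-through on gel filtration. Activity eluting well ahead of the unmodified enzyme indicates complexes.
- For complexes, compare small batch bindings in 1 M NaCl, with and without 0.2 M arginine, checking activity. Repeat nuclease digestion with magnesium before adding salt, since 500 mM NaCl inhibits common nucleases.
- For normal-sized enzyme, move the tag to the opposite end from the peptide or lengthen its linker.

Once it binds, wash with 20 to 40 mM imidazole to improve purity. Otherwise, use APTG substrate-analogue affinity resin, which needs no tag, or cation exchange after nucleic acid removal.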